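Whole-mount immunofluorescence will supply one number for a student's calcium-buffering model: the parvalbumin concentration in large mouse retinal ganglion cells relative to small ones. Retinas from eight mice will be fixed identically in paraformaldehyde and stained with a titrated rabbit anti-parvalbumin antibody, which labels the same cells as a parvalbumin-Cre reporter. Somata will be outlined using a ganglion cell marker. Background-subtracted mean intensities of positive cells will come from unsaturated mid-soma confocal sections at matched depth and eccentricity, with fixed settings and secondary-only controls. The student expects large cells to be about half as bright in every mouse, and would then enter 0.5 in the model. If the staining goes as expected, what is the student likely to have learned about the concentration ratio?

If large cells really contain half the parvalbumin concentration, and the antibody reports each molecule equally well in both groups, they should be half as bright in every mouse. The question is whether equal concentrations could give the same picture.

Optical explanations are largely covered. A mid-soma confocal section is thin relative to either soma, so mean intensity should not simply track cell volume. Depth, eccentricity, saturation and background are controlled. Agreement with the Cre reporter supports the identity of the labelled cells, although it says nothing about signal per molecule.

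That last quantity is what the model needs to be constant. Parvalbumin changes conformation on binding calcium, and antibody recognition can depend on that state. Paraformaldehyde does not act instantly, so calcium entering during dissection and fixation can affect the form that becomes cross-linked. Large and small ganglion cells are different cell types, with different channels and surface-to-volume ratios, and need not be fixed in the same state. They may also differ in how much of this small, soluble protein is retained and accessible. None of these effects has been shown here, but nothing stated limits them to much less than twofold.

Identical fixation would reproduce such a bias in all eight mice, and neither titration nor secondary-only controls would reveal it. Half as much protein and equal protein detected half as efficiently would therefore both pass every planned check.

The student would have learned that positive large cells show about half the parvalbumin immunoreactivity under this protocol. That suggests a lower concentration but leaves the ratio undetermined. I would treat 0.5 as an assumption and run the model across a broad range that includes 1, calling the ratio measured only after independent calibration, such as targeted mass spectrometry of sorted cells normalised to cell volume.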